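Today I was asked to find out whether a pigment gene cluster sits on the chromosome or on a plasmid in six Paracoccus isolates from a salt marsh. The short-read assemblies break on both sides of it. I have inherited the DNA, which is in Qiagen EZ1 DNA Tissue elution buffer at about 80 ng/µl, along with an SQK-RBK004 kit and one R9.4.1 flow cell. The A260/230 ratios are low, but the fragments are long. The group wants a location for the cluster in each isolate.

I should barcode just 2 µl of each extract, made up to 7.5 µl with nuclease-free water, and accept an input of 160 ng. Placing the cluster requires contiguous assemblies, and those depend on a productive library.

Meeting the kit's 400 ng would take 5 µl. That is tempting, but EZ1 buffer is reported to interfere with rapid library preparation beyond 2 µl per reaction, with sodium azide the suspect. I could end up with fewer of the reads that link the cluster to its surroundings. The shortfall worries me less, since chromosomes can close from around 125 ng.

I will skip cleanup. The buffer itself depresses A260/230, so those ratios are no reason to purify again.

Neither the threshold nor its cause is confirmed, so I will also run one isolate at 3.5 µl, at 5 µl and after bead exchange into water, each under its own barcode.

Before assigning locations, I want 50× coverage or better. Depth under about 30× or a read N50 under about 3 kb would make closure doubtful. If Flye leaves a chromosome open despite good reads, I will try another assembler and inspect the repeats.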